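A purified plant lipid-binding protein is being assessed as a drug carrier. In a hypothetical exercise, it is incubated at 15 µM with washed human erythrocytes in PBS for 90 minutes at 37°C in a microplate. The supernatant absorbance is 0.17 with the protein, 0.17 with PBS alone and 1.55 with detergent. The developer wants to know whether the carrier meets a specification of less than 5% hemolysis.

**Question 1. Do these readings show that the carrier passes?**

No. They show only that lysis was no greater than in PBS. Washed cells can lyse in buffer lacking protein, and a carrier could prevent that loss while inflicting damage of its own. Activity up to roughly the whole background could go unnoticed.

**Question 2. How should the experiment be repeated?**

Define zero with 15 µM bovine serum albumin (BSA) in the carrier's buffer, also matching by mass if the proteins differ greatly in size. Run carrier, BSA, PBS and detergent wells together, and take a time-zero sample. Percent hemolysis is 100 × (A_carrier − A_BSA) / (A_detergent − A_BSA). List the PBS reading separately.

**Question 3. If BSA read 0.05 and the other values stayed unchanged, what would follow?**

The result would be 100 × 0.12 / 1.50, or 8%, so a pass could not be claimed. The carrier might merely be less protective than albumin, so confirmation requires a dose response and a second inert protein. No typical PBS–BSA gap is established, and each laboratory must measure its own.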